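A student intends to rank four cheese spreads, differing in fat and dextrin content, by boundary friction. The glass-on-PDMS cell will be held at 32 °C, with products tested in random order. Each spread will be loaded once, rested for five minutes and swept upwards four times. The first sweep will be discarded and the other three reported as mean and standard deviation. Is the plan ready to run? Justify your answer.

Model answer: Instrument drift might be thought to favour whichever product goes first, but randomising the order guards against a systematic advantage.

More important is that every retained value comes from a portion that has been measured before. Discarding an initial reading assumes that the apparatus is settling while the specimen stays the same. If the specimen is what changes, the discarded reading was the most faithful, and agreement among the rest shows only that the change has slowed.

In spreads, sliding probably coalesces fat droplets into a persistent film. Later boundary peaks tend to be lower, more so in full-fat recipes than in dextrin-rich ones. The student is therefore likely to understate friction and the gaps between products, with deceptively small error bars. The ranking might survive, but that cannot be assumed.

The plan needs revising. Every replicate should be a fresh aliquot, say five per spread, given the same five-minute rest and three ascending sweeps without running-in. The mean first sweep is the representative Stribeck curve, with its standard deviation taken across aliquots. Individual first sweeps should be inspected before smoothing, because material beyond a local dip may already be altered.

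Second and third sweeps should each have their own mean. The student should rank the spreads on first-sweep peaks, note whether that order changes later, and report (μ₁ − μ₃)/μ₁ for the peak as a measure of shear stability.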